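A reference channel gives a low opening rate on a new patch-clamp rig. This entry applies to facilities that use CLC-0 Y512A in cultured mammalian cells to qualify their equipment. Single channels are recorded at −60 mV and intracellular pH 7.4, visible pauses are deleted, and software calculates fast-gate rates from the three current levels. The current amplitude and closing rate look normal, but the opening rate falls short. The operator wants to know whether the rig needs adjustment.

Check the closed times before adjusting the hardware. The slow gate of Y512A remains active, and closures shorter than 200 ms easily survive manual editing. They add closed time, depressing the opening rate while sparing the closing rate. Obtain the fast time constant from the initial straight part of a semilogarithmic cumulative plot of zero-current dwells. Delete all zero-current events exceeding five times that value, roughly 50 ms here, from both the time totals and the transition counts, then rerun the calculation. Alternatively, adopt C212S as the reference, since it inactivates far less.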